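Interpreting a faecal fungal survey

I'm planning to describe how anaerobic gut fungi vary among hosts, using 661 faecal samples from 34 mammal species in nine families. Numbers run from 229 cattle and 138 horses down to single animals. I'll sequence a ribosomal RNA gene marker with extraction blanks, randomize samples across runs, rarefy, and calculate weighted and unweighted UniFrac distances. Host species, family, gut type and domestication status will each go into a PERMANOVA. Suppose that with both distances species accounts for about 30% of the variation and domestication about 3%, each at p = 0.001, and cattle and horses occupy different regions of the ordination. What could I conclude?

The percentages first need a baseline, because factors with more levels explain more variation by chance. Species uses 33 of 660 degrees of freedom and would explain about 5% with shuffled labels. Domestication, treated as two categories, would explain about 0.15%. The observed 30% and 3% both greatly exceed these values, giving rough single-factor pseudo-F values of 8 and 20. Species therefore captures much more variation overall, although the tenfold ratio is not a ratio of biological importance. With 999 permutations, p = 0.001 is simply the smallest attainable value and cannot rank the effects.

Unequal scatter deserves consideration because PERMANOVA can give misleadingly small p-values when small groups are more dispersed than large ones. Yet each singleton contributes only about 0.15% of total variation if typical, so even ten unusually distant animals would supply only several percent. Scatter alone is very unlikely to lift 5% to 30%. Moreover, cattle and horses, which make up 367 samples or about 56% of the survey, occupy different regions, indicating a shift in composition. A dispersion test and a repeat using well-sampled species would describe any contribution from scatter, but are unlikely to overturn the result.

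The predictors also overlap. Species determines family and gut type, and largely tracks domestication, so their percentages cannot be added or treated as independent effects. The 3% could readily arise from which species happen to be domesticated. Isolating it requires comparisons within species sampled in both conditions.

The supported conclusion is that anaerobic gut fungal communities differ substantially among host species, in both lineage membership and abundance-weighted composition, with cattle and horses clearly distinct. Domestication has a small overall association, and about 70% of variation remains within species. The host association includes accompanying differences in diet, location and husbandry, and single animals cannot characterize their species.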